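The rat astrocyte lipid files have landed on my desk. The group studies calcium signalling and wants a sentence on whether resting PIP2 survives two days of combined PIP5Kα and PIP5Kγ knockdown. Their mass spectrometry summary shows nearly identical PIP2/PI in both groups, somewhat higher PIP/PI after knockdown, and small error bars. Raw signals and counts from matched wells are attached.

Both readouts share PI as their denominator. If PI and PIP2 sank together while PIP stayed put, I'd see exactly this. That knockdown can deplete PI without killing cells, though I don't know whether astrocytes respond that way. I'll compare standard-corrected PI between matched wells, check the counts, and see whether its confidence interval excludes a decline that matters. Failing that, I'll express each lipid per cell. Counts may scatter too much to settle anything, in which case I'll write "undetermined" and request a half-hour PIP5K inhibitor dose series, with PI verified afresh.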